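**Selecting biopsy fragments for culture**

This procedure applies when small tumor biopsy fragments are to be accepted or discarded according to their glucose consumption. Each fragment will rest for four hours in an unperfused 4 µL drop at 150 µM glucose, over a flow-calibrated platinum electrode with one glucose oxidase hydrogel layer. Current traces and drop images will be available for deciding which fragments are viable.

The sensor spends hours in a tiny, unrefreshed volume. Its own hydrogen peroxide accumulates and raises the current, so a living fragment can appear inactive.

1. Include fragment-free drops and enzyme-free coated electrodes, which expose the build-up.
2. Calibrate before and afterward to catch fading sensitivity.
3. Fit V(t) = V0 − E·t and compute y = I·V(t)/V0 from background-subtracted current, because evaporation also raises readings.
4. If enzyme-free current is negligible and blanks read accurately, convert directly. If it is substantial, try y = a·exp(−kP·t) + c·exp(−k·t) to distinguish peroxide clearance (kP) from glucose depletion (k), assuming mixing, linearity and first-order uptake. Pencil in the faster rate as k.
5. Remove the sensor's consumption with kS ≈ k − S/(F·V0), where S is the slope, F is Faraday's constant and half the peroxide is collected.
6. Assay glucose in parallel tissue drops at several times, since fitted rates may include other processes. If the results match C0·exp(−k·t)·V0/V(t), grade fragments by kS. If they differ, or the exponents are complex, accept or discard fragments by assaying their own drops.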